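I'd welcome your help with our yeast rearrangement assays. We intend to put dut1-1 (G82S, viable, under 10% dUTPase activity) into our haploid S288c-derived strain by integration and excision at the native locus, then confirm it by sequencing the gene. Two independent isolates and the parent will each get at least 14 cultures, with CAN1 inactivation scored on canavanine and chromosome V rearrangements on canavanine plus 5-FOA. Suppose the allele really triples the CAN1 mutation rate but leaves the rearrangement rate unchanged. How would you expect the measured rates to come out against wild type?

Canavanine selects any loss of CAN1 function, mostly point mutations, whereas adding 5-FOA also demands loss of the neighbouring URA3 reporter, which nearly always means losing that end of chromosome V. Extra point mutations will hardly leak into the second assay, because two independent hits remain far rarer than rearrangements even when each is tripled.

You should therefore see both dut1-1 isolates at about three times the parental CAN1 rate, with rearrangement rates indistinguishable from wild type. Fluctuation analysis with 14 or more cultures should normally resolve that threefold rise. The rearrangement estimates will be noisier because events are rare, so expect some scatter, with overlapping confidence intervals.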